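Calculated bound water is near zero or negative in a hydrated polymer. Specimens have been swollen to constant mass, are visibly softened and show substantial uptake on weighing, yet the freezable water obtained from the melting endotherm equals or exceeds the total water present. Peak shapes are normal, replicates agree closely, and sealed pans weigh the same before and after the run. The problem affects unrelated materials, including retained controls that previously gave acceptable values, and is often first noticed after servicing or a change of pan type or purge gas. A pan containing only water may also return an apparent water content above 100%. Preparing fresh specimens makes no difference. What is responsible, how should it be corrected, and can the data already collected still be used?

The DSC's enthalpy calibration is almost certainly reading high. Servicing, pan type and purge gas can all change its sensitivity, inflating freezable water and depressing the bound water calculated by difference.

1. Check gas flow, pan settings and the loaded calibration file.
2. Before changing anything, run three weighed water samples. Divide their mean melting enthalpy by 334 J/g to obtain the error factor.
3. Recalibrate with indium (about 28.6 J/g), using your actual pans, gas and heating rate.
4. Verify with water (within about 2%) and a retained control. If water remains high, check the balance and integration baseline.

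Existing data are usually recoverable. Divide the enthalpies by the factor, recalculate and report the correction. Rerun specimens if their original configuration cannot be reproduced or corrected controls miss their historical values.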